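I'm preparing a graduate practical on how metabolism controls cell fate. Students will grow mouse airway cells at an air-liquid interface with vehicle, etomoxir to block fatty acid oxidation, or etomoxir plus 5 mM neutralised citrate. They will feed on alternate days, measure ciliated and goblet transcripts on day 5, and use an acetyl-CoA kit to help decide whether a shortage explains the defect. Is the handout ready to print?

Look at what the third group asks of citrate: it must replace something missing while doing no harm of its own. When a replacement produces the same defect as the original insult, successful delivery and failed delivery give the same result.

Citrate or acetate at 5 mM can stop these cultures differentiating even after pH adjustment. Feedback on fatty acid oxidation is one unproven explanation. Your students could see acetyl-CoA rise while the markers stay down, and confidently dismiss a hypothesis they haven't tested. The evidence is narrow and findings vary between labs, so pilot it before printing.

Add citrate alone and a day 0 sample, match sodium as well as pH, and use three independent cultures. Leave the kit unopened until you have the citrate-only transcripts. If they are suppressed, work down to a dose that permits differentiation, bearing in mind that there may be no useful one.

Give another bench the reverse experiment: leave oxidation intact, inhibit the citrate carrier SLC25A1 or ATP citrate lyase from air-lift, and count ciliated cells around day 10. Cutting cytosolic acetyl-CoA supply can reduce ciliation, though not consistently. The handout should require a fall in histone acetylation, and an attempt with BMS-303141 or knockdown, before anyone writes "no effect".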